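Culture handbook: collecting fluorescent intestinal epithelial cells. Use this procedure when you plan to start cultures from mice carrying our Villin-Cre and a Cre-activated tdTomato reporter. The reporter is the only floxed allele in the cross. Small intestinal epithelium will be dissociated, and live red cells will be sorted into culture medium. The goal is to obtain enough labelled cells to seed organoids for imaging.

A cell turns red when Cre removes the reporter's stop cassette, and its descendants inherit the label. Crypts that escape recombination stay dark.

Such escape matters when a knockout is judged by the animal's health. Mice with patchy intestinal Lsd1 deletion can look well, although complete deletion causes poor weight gain and usually diarrhea. That work calls for a driver verified by staining and, because labs' results differ, a side-by-side driver comparison. Here no knockout phenotype is being judged, and unlabelled cells are discarded.

1. Genotype for Cre and the reporter, since both are needed for labelling.

2. Dissociate the epithelium, filter it and add a viability dye, so that clumps and dead cells can be excluded.

3. Set the red gate using cells from a Cre-negative littermate, which show the background fluorescence.

4. Collect live, single, red cells. Incomplete recombination lowers the yield, but each collected cell carries the label you need.

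5. Seed the cells as usual, and continue using the existing Villin-Cre line for this procedure.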